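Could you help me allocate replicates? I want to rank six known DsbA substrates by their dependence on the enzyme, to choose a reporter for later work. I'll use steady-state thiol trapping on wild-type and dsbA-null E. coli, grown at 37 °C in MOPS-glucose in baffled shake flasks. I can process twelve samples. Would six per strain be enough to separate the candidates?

Before counting replicates, consider that you're judging a component by what remains once it's gone. Whatever else can do its job will shrink the apparent contribution, and repetition can't correct that bias. Think of vinculin, an adhesion protein fastened closed at two points. Loosening one produces essentially no droplets with its partner talin, because the other holds, so that assay gives the first fastening no credit.

In your flasks, disulfides can also form without the enzyme, probably by air oxidation. Substrates that take this route quickly will sink in your ranking, and you could discard a useful reporter with very tight error bars.

Since aeration masks DsbA dependence even when both strains get the same amount, spend your twelve samples on two strains, two oxygen conditions and three independent days. Each day, run one pair in flasks and another, thinly inoculated, in sealed 15 mL screw-cap tubes filled to the top. Add spare tubes for density readings so the harvest tubes stay shut. Quench immediately on opening in ice-cold TCA, 10% final. Calculate wild-type over mutant label per unit protein within each condition, and make a separate ranking for each.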